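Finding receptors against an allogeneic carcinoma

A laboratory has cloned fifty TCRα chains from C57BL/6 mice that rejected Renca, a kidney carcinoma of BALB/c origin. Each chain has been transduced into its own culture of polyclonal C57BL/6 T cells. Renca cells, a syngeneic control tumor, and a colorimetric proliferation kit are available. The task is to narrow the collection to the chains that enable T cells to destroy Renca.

Measure proliferation against two mitomycin-treated stimulators separately: Renca and BALB/c splenocytes. Tumor cells may be killed without provoking division, so using them alone can forfeit around half the effective chains. Advance a chain when either response significantly exceeds its syngeneic and unstimulated backgrounds and the responses of untransduced and vector-only cells. Demanding both responses also discards killers. Final acceptance requires killing Renca above control levels while sparing the syngeneic tumor. Since the size of the loss is poorly established, tabulate both screens against killing, including some chains negative in both.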